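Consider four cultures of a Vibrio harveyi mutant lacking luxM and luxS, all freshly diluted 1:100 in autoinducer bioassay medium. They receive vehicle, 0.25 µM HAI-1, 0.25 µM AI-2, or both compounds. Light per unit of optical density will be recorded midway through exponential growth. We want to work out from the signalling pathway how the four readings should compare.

Assigning each signal a sizeable share of the light ignores what empty receptors do. Three receptors phosphorylate one relay, so total input is K = K(HAI-1 receptor) + K(AI-2 receptor) + K(CAI-1 receptor). Light requires low K. HAI-1 only partly reduces one term, which can leave cells dark yet help once AI-2 reduces another.

The magnitudes are empirical. Setting AI-2 to 1, predict roughly 0.001 for HAI-1 and 2 for both. Later, endogenous CAI-1 may reduce the third term, so count every signal present when you measure. Laboratories disagree, so check early and late readings yourself.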